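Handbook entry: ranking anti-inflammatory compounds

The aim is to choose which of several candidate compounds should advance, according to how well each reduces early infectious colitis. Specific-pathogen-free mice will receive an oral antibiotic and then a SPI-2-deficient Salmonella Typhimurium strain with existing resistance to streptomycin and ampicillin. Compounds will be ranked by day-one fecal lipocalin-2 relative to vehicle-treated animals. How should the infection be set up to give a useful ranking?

1. Gavage all groups once with 20 mg ampicillin. The customary streptomycin can leave this mutant plentiful but the gut barely inflamed, giving compounds little to reduce. In mice with a resident microbiota, ampicillin yields about 100-fold more day-one lipocalin-2.
2. Infect with the resistant strain 24 hours later, which produces early, sustained colitis.
3. Measure lipocalin-2 before infection and alongside CFU on day one, since carriage does not prove inflammation.
4. Rank compounds only when vehicle controls clearly exceed 200 ng/g. Otherwise, review the pretreatment first.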